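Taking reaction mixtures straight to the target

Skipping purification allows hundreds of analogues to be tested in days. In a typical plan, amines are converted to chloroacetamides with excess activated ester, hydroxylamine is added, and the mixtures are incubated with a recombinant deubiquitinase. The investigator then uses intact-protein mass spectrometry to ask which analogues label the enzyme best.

Choose the quench separately for every protein, because family resemblance is an unsafe guide. In screening use, though without controlled comparison, OTUD7B (129–438) and ZRANB1 (343–692) lose their signal with hydroxylamine-quenched libraries, whereas OTUD4, OTUD5 and OTUD7A retain it. For an unfamiliar target, compare absolute signal with DMSO and with quenched and unquenched reagent blanks. Keep a quench that preserves signal, and purify the products if both blanks fail.

Screen quench-sensitive targets unquenched. Since the remaining ester can acylate protein amines, include reagent-only wells, reject compounds that label repeatedly, and confirm hits in purified form.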